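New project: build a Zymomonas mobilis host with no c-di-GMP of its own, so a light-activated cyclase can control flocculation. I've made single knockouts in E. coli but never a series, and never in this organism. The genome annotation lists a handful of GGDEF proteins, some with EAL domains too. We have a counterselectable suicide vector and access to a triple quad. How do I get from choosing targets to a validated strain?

I'd delete every plausibly active cyclase sequentially, biggest contributor first. Search your strain's genome for GGDEF domains and check for intact GG(D/E)EF motifs, keeping borderline cases on the list. Search the DNA too, since a pseudogene with an intact domain beyond a stop or frameshift may still make active protein by restart or readthrough. Use the published ZM4 and flocculent ZM401 work to prioritize. Preserve cellulose synthesis and at least one active phosphodiesterase, since you need c-di-GMP to fall in the dark. For useful hybrids, mutate just the cyclase site.

Build all the in-frame deletion constructs together, with 800 to 1,000 bp flanks, and pilot counterselection on one. Restriction is a major barrier, so conjugate or electroporate unmethylated DNA. Grow in rich glucose medium at 30 °C, confirm integration, outgrow without antibiotic, counterselect and screen about 24 colonies with primers outside the flanks. If your marker is sacB, test it carefully because Zymomonas makes its own levansucrase. Allow three weeks per round and freeze every intermediate. Editing with the native type I-F CRISPR system is a good fallback.

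Sequence the final genome, then measure c-di-GMP in triplicate exponential and stationary cultures, with a labelled internal standard, wild type and spiked mutant extract. Use the host carrying empty vector, because a dead cyclase can push a remaining pool below detection. If you find none, report it as below your detection limit. If some remains, delete any such pseudogenes and compare with the immediate parent.

Finally, compare empty vector with active and dead light-activated cyclase in light and darkness, measuring nucleotide, growth and settling. Neither suppression nor pseudogene activity occurs everywhere, so let these comparisons decide for your strain. Try the light test in wild type now too, to confirm that raising c-di-GMP gives flocs before investing months.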